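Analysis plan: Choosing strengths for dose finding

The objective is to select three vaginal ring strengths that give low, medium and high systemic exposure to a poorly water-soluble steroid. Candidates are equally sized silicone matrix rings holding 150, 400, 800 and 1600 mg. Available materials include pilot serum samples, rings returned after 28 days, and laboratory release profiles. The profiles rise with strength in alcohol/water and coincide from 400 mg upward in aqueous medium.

The coinciding aqueous profiles warn that the upper strengths may saturate the scant vaginal fluid and all deliver one dose. Selection will therefore rest on residual drug in returned rings. For each strength separately, we will divide the fitted alcohol/water rate constants by (1 + γ), choosing γ to reproduce the mean mass lost during wear. A pooled factor would create false dose separation. These calibrated curves will drive exposure simulations, checked against serum because the approach has limited validation. Strengths losing similar masses will count as one dose level, with the remaining arms placed below that plateau.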